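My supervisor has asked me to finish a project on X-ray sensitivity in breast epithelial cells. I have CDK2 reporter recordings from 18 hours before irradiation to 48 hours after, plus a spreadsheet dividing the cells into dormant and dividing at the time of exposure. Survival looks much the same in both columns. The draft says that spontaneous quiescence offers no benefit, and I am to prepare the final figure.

I cannot keep that sentence yet. Irradiation may have made many "dividing" cells quiescent, and their survival could be propping up that column. I will reopen the recordings, follow CDK2 to the end, and draw three survival curves for families that were already resting, shut down afterward or stayed active. Since shutting down takes time, I will confirm any advantage by classifying survivors at a fixed later hour and counting only later deaths. I also want irradiated and sham-treated p21 knockouts beside wild type, to see whether losing access to quiescence costs survival.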